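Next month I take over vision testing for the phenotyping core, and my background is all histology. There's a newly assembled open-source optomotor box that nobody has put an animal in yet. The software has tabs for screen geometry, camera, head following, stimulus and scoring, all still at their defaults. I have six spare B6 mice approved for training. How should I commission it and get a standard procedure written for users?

Commission the empty box first, then use your six mice to show that it gives normal, repeatable B6 acuity, around 0.4 cycles/degree. Allow about three weeks, and take the tabs in order, since each depends on the previous ones.

Enter the measured screen dimensions and viewing distance, then check that a 0.1 cycles/degree grating puts 36 cycles around the arena and drifts the same way on every screen. Borrow a photometer to match the screens and correct gamma, and disable automatic dimming. Calibrate the camera to the platform, lock focus and exposure, and try head following on a black dummy mouse with the stripes moving. Stripes should narrow on whichever screen the head approaches.

In week two, habituate the mice to the platform for five minutes on two days. Start at full contrast and 12 degrees/second, using 0.1 to 0.2 cycles/degree, where responses are strong. Look for a slow, smooth head sweep with the stripes. Then randomize both directions across about seven frequencies from 0.05 to 0.5, with stationary trials to set the scoring noise floor. Keep sessions to about 15 minutes and exclude grooming and walking.

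Keep head following deliberately slow in these sessions. Fast recentering may startle a mouse as a looming object would, and its jerk shifts the pattern again, a loop no dummy can reveal. Start by averaging the position used for recentering over about 0.7 seconds (20 frames at 30 Hz), leaving stripe drift and scored head angles unfiltered. The best window is uncertain, so if jerks and shifts feed each other, lengthen it gradually until they stop.

In week three, freeze the settings and test all six on three days at the same hour. I'd accept thresholds of roughly 0.35 to 0.5, retests within 10 to 15%, and similar results in both directions. If it fails, watch the video with the tracking overlay. Visible pursuit that goes unscored means a tracking or scoring problem, and blinded manual scoring will cover you meanwhile. No pursuit suggests the stimulus or a restless mouse.

Write the procedure as you go, covering startup checks, handling, the locked configuration, a startle recheck after software or hardware changes, blinding, exclusions, cleaning, file naming and your reference range. Include example clips, and ask users for strain background, since C3H and FVB mice carry retinal degeneration and albinos often track poorly. It's finished when a colleague can get normal values from the document alone.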